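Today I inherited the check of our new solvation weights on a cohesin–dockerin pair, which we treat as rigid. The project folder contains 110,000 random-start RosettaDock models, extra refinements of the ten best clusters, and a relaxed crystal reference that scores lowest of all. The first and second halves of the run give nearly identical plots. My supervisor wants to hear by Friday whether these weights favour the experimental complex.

First I must generate fresh competitors by low-resolution replica exchange, letting the partners repeatedly separate and rebind. Short random-start searches can miss a funnel deeper than the native, and neither polished clusters nor matching halves can exclude that. I will run four independent three-temperature simulations, discard the hottest level and interchain scores above +10, and refine everything else exactly like the reference. A clearly deeper rival means failure. If the runs converge with the native clearly lowest, I will report a provisional pass. Anything else is inconclusive.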